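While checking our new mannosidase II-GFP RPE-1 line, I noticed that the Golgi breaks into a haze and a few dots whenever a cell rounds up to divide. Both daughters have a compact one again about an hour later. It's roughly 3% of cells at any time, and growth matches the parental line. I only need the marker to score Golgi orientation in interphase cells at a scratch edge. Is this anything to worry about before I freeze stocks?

No, that's normal mitotic Golgi disassembly. The ribbon fragments into vesicles and small clusters as cells enter mitosis, giving the haze and dots, then reassembles in each daughter. About 3% of cells is what you'd expect in a growing RPE-1 culture, and the normal growth is reassuring.

Go ahead and freeze stocks at low passage, with the usual mycoplasma test.

When scoring, skip rounded cells and newly divided pairs, whose Golgi position still reflects division. A nuclear stain makes these easy to spot and gives you a reference point. The usual criterion is a Golgi lying mostly within the 120° sector facing the wound, so random orientation gives about 33%.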